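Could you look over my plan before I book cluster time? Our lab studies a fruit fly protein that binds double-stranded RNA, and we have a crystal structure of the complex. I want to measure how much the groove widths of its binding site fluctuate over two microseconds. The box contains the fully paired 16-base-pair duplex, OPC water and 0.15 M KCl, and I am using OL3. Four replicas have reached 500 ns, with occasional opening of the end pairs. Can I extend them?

The usual approach is to extend runs that look stable, and its flaw is that some damage only appears after 500 ns. In OPC, that concern applies to protein-RNA interfaces and intricate RNA folds, particularly those held together by 2′-OH tertiary contacts. Such systems deserve a matched comparison in SPC/E.

Your only solute, however, is a plain duplex. The protein is not in the box, so there is no interface to lose, and the RNA has no tertiary fold to come apart. Simple RNAs are little affected, and OL3 with OPC is a standard choice for them.

Go ahead and extend all four replicas to two microseconds with the same settings. Discard the initial relaxation, and check RMSD and base pairing as you normally would. Brief opening at the ends is ordinary fraying, so leave the outer two or three pairs at each end out of the analysis. Calculate groove width distributions for the central region in each replica, and use the variation between replicas to estimate your uncertainty.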